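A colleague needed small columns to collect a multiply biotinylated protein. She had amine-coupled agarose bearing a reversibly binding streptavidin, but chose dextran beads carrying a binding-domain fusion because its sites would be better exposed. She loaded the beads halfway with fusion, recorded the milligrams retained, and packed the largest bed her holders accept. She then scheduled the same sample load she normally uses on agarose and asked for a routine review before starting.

The sample load should not be carried over yet. Her reasoning concerns how well each ligand works, whereas a full holder is limited by that figure multiplied by the number of ligands inside. Fusion beads can saturate at low density, probably because anchors and linkers take up room. At a third of the agarose's density, they would hold about half as much target even when full. She should proceed as follows.

1. Identify the constraint. Hers is bed volume, which favours dense coupling. The fusion would be attractive if preparation time were scarce, since it can be immobilized straight from crude extract.

2. Calculate both densities in nmol per ml of settled resin as 1,000 × retained mg/ml ÷ assembled ligand kDa. Include every fused domain in the mass.

3. Estimate mg/ml capacity as density × usable sites × efficiency × target kDa ÷ 1,000. Allow two sites per tetramer for a bulky target, with efficiencies of 0.5 for amine coupling and 0.75 for anchoring.

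4. Account for half saturation. It lets detached fusion rebind, but roughly halves capacity again, potentially to a quarter of the agarose's. A density calculated from her actual uptake already includes this reduction, so she should not apply it twice.

5. Multiply each capacity by bed volume, choose the larger, and load about 80% of it.

6. Overload a spare column and allow 30 minutes of contact. Subtract protein in the flow-through and washes from the input, then measure the eluate to establish recovery.

The check is needed because the starting efficiencies have a narrow experimental basis, and sparse coupling or different supports could change the winner. She should also reassess if she moves to singly biotinylated protein, which these fusion resins may hold too weakly for purification.

I recommend keeping the agarose unless these calculations and measurements favour the replacement.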